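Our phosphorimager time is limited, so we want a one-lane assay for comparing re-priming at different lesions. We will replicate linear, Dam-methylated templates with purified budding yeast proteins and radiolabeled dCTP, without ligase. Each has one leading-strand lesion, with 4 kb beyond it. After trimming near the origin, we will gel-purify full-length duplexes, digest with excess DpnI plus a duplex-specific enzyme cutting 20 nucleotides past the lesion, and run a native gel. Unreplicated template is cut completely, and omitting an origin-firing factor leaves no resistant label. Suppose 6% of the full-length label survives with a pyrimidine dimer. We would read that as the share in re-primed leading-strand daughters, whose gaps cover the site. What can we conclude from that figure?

Your reading requires that a re-priming gap be the only appreciable way for labeled, full-length DNA to escape cutting. Your controls show that unreplicated template is digested and that the resistant label depends on origin firing. Neither shows that a replicated molecule without a re-priming gap is cut completely.

A leading strand that stalls and never restarts would also leave the site single-stranded. However, that daughter carries about 4 kb of single-stranded DNA, so your purification of full-length duplexes should largely exclude it.

The lagging-strand daughter is harder to dismiss. It is full length, it is labeled, and it can be completed even when the leading strand stalls. Without ligase, it retains a nick, flap or small gap at every Okazaki junction, and one within or beside the recognition site can block cleavage. If junctions occur every 200 to 400 nucleotides and the vulnerable window is 10 to 20, roughly 2 to 10% of these daughters could escape. That is only an estimate, but it is the size of your signal. Because the lesion keeps many leading daughters out of the full-length band, lagging daughters may supply most of the label you purify. Their survival would also depend on origin firing, and a native gel would not distinguish them from re-primed products.

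Excess DpnI can introduce an error in the opposite direction, since it slowly cuts hemimethylated DNA and could destroy real products. You therefore cannot treat 6% as a secure upper limit either. Nor would subtracting a lesion-free value fully repair it, because each lesion changes the proportions of the two daughters in the band.

You can conclude that 6% of the label is in replication-dependent, digestion-resistant molecules, but not that any particular share was re-primed. Before comparing lesions, run the resistant material on a denaturing gel beside that from an identically treated lesion-free template. Re-priming should give a lesion-dependent stalled strand with longer restart products, whereas lagging-strand escape should give Okazaki-sized fragments in both lanes.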